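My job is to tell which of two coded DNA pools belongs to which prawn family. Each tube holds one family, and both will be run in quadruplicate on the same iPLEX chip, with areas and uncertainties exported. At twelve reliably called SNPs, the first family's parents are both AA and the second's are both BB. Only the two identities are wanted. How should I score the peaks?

Variation between chips can be forgotten, since there is only one. I do notice that I'll be forming ratios in which one component is missing, and any signal assigned to it makes a pure sample seem blended. In iPLEX, absent alleles often pick up area, probably from baseline noise. For frequency estimates I would therefore subtract the uncertainties and calibrate against all three genotype means.

But that distortion does harm only when the answer depends on where a sample sits along the scale. I need just the order of two opposite homozygotes. Even if BB reads 0.75 and AA reads 0.15, BB is plainly higher, and a SNP whose homozygotes changed places couldn't be reliably called.

Raw areas will do. I'll calculate B/(A + B) at the twelve SNPs, omit failed wells as usual, average the replicates, and assign the tube with the higher values to the second family.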